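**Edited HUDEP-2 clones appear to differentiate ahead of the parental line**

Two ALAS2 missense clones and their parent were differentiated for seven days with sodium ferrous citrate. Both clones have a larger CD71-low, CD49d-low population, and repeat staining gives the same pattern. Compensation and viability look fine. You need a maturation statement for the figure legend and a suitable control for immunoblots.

Such profiles can arise when disturbed heme and iron metabolism lowers both markers together, even in cells that are lagging. Their agreement therefore confirms nothing, and repeats reproduce the bias. The evidence is limited and the mechanism unproven, so examine your own clones. Stage coded May-Grünwald-Giemsa cytospins by size and nuclear condensation, and base the legend on them, disclosing any conflict with flow. Check whether 1 mM 5-aminolevulinic acid during differentiation restores heme and mature forms. For blots, use unsorted parental cells harvested early enough to look no more mature than the clones.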